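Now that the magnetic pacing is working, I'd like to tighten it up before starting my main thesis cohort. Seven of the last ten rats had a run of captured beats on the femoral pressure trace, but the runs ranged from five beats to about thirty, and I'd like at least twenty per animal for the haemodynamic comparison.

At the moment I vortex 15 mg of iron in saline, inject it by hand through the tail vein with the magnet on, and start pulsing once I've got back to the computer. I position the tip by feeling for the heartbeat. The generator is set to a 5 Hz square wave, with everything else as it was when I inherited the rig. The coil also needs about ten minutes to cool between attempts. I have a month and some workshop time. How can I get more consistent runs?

My best bet is that the amount of iron held at the ventricular wall varies, through tip placement and injection timing. I'd work in this order.

1. Fix the tip position. Force falls steeply over millimetres, and palpation tends to find the left ventricle, whereas the iron arrives in the right. Have the workshop make a lockable, nonmagnetic mount with a depth scale, and aim by ultrasound.

2. Standardise delivery. Iron settles in seconds, so resuspend immediately before injecting through a short, checked cannula, and use the same flush each time. Add a foot switch that starts pulsing after a fixed gathering period, trying 30 seconds first.

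3. Check the coil current on an oscilloscope. It should be zero for most of each cycle, apparently so the iron can loosen from the wall and strike it again. The inherited square wave is probably on for 100 ms per cycle, which shortens that release and adds heat, and a hot coil draws less current from a voltage drive. Try 40 ms on and 160 ms fully off, removing any baseline current, and compare run lengths. A holding current or a short off-time retains iron but can nearly abolish capture, so accept some washout. If current sags, add cooling or current regulation.

4. Match the rate to each rat. At 5 Hz you're pacing at 300 per minute, which an anaesthetised rat can outrun. Keep temperature and anaesthetic depth steady, and pace about 10 to 20% above its own rate.

To tell these apart, first plot run length against pre-pacing heart rate and attempt number for your ten rats. Short runs in faster hearts point to rate. Then watch a few pilots on ultrasound. Little iron arriving suggests delivery, iron passing straight through suggests position, and iron staying pinned without capture suggests incomplete release. Some iron leaving during pulsing is expected.

Spend a week on the bench, one in the workshop and one on pilots, then freeze the settings and confirm them in the fourth.

If the iron stays put and capture still fades with the field fully off between pulses, you may be seeing the known tendency of mechanical pacing to wear off. In that case, pool several short, rested runs per rat, deciding beforehand how many transitional beats to discard.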